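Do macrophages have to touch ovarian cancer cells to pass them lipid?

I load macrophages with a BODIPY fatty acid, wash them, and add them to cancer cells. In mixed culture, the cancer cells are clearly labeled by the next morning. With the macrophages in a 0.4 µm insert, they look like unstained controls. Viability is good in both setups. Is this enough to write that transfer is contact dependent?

Best answer: Not yet. Your insert also sorts carriers by size. Exosomes and albumin pass, but large microvesicles and released lipid droplets may not. Pair it with unfiltered conditioned medium.

Culture labeled, washed macrophages in dye-free medium for about 24 hours. Spin that medium at 300 × g for five minutes, keep any floating lipid, and check microscopically that no cells remain. Do not sterile-filter it, freeze it, or spin it harder, since you could lose the carriers.

Give recipients 500 µL per well in a 24-well plate, and image at 6 and 24 hours. Alongside, run inserts at the same donor-to-recipient ratio, a portion of the medium passed through a 0.4 µm filter, and the final donor wash. Verify uptake with confocal stacks.

If unfiltered medium labels the cells and the wash does not, contact is unnecessary. With background subtracted, 1 − (filtered signal / unfiltered signal) estimates the share lost to filtration. A loss hints at large carriers, but evidence for that explanation is thin, so isolate and image them. If only mixed culture works, contact dependence becomes reasonable to suggest.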